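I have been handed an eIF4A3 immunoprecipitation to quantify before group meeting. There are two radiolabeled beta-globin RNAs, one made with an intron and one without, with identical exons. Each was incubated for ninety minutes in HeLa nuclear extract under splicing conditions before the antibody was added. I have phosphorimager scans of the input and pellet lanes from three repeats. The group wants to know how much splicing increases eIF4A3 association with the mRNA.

Can the intronless RNA serve as my reference? That choice can understate enrichment over background in cells, where eIF4A3 crosslinks weakly to single-exon transcripts, although reports vary and each reference needs checking. These RNAs, however, were incubated in extract, and the question is precisely what splicing adds. The matched intronless RNA is the right comparator, so I will proceed as usual.

For each repeat, I will divide pellet signal by input signal for the spliced product, do likewise for the intronless RNA, and take their ratio. I will report the geometric mean as the increase due to splicing.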